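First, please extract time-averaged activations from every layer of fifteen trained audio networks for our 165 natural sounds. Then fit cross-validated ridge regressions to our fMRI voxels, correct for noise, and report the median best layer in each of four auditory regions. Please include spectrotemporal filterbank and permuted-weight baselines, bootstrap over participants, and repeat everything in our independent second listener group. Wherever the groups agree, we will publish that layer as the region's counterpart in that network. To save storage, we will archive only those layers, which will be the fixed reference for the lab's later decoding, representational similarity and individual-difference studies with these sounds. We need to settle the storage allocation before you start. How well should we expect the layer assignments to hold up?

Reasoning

Agreement between your groups will show that a layer choice survives a change of listeners. Both groups, however, share the same sounds, activations and regression method, so any preference arising from those will replicate too. Your later studies keep the sounds, which makes generalisation to new stimuli a minor concern. Differences in scan quality should also matter little, since a voxel's noise correction rescales all its layer scores equally and leaves their order unchanged.

Near ties matter more. Adjacent layers carry overlapping information, and with 165 sounds their prediction scores will often be barely distinguishable. A median across many voxels can still be very stable, but it need not describe a sharp peak. If half a region prefers layer four and half prefers layer eight, both groups could return layer six although few voxels favour it.

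Your later analyses also ask something different of those layers. Ridge regression reweights features, so it can exploit a faint but useful dimension, whereas standard representational similarity is dominated by the dimensions with most variance. The best layer for one need not be best for the other, or for decoding. Individual differences may lie precisely in which layer a person matches, and you could not measure that from the group's winners alone. Neither baseline tests this transfer.

Against that, the saving is tiny. A time-averaged layer with 4,096 features takes 165 times 4,096 times four bytes, or about 2.7 megabytes. Allowing twenty layers for each of fifteen networks gives roughly 0.8 gigabytes, and even tenfold wider layers would total only eight.

I am fairly confident that the broad ordering will hold, with primary cortex matching earlier layers than non-primary regions in most networks. Exact assignments may often replicate across listeners, yet carry a real risk of shifting with the analysis. Allocate about twenty gigabytes and archive every layer, including the permuted versions, and publish each assignment with the range of layers that predict about equally well.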